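Can exposure to a stimulus conceal its effect? In fly seizure testing, it apparently can. Weak electrical pulses early in a rising series make some flies less likely to seize at higher voltages, possibly by draining the vesicles that nerves use to signal. Susceptible animals are then scored as resistant.

Something similar appears when young female flies are kept in winter-like conditions. Yolk becomes scarce at about three weeks, then reappears with no warming, probably as dormancy loosens. Both readings depend on what the animal has already been through, although no common mechanism is known.

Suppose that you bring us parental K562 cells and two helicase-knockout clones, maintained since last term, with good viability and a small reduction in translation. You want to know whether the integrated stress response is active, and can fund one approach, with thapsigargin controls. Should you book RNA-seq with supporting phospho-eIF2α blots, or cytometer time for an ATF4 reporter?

Your samples also arrive with a long history of exposure, which can mute a response. Months without the helicase resemble the preliminary pulses or the extended winter. Probably through adaptation, phospho-eIF2α, CHOP and ATF4 target transcripts can stay flat during weak activation, so you could pay for a misleading negative. A fresh, heavy dose of thapsigargin would not reveal that limitation.

Since these clones cannot be sampled before they adjusted, we recommend the reporter, while noting that its track record is short. Use red fluorescence controlled by ATF4's two upstream open reading frames, and GFP from another copy of the same promoter. Book four separate days, collecting at least 5,000 single cells per sample, and look for higher red/GFP in both clones. Bring ISRIB-treated samples (500 nM, 24 hours) with vehicle controls, and cells re-expressing blue-tagged helicase with tag-only controls. Both interventions must move the ratio toward parental levels before you call the response active.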